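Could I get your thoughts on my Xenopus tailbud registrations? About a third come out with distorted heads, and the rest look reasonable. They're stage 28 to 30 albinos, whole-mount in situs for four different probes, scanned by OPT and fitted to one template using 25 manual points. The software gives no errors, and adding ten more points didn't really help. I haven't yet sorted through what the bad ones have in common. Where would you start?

My best bet is posture. Tailbuds curl and twist, and a warp that straightens the trunk can distort the head, however many points you add. Start by viewing five bad and five good specimens before registration, then after a fit using only rotation, translation and uniform scaling.

- If the head is intact but sits at an angle, crop behind the otic vesicles and register it separately, using affine alignment followed by a gentle warp.
- If it fits until you warp it, look for swapped left and right points or a numbering slip. Use eyes, otic vesicles and cement gland, including dorsal and ventral points, and drop ambiguous ones.
- If the proportions differ, suspect stage, and make separate stage 28 and 30 templates.
- If it already looks wrong, check the specimen and scan. Doubled edges suggest movement or a misplaced rotation axis, so correct the axis or rescan. Collapsed ventricles call for fresh embryos and more gradual dehydration.

Then tally failures by probe, stage and batch. Clustering with one probe suggests that dense stain is hiding your landmarks, so develop it for less time.

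Test any fix on the same ten embryos, leaving a few landmarks out to measure error. If some still fail, use the good two thirds, provided every probe and stage remains represented.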